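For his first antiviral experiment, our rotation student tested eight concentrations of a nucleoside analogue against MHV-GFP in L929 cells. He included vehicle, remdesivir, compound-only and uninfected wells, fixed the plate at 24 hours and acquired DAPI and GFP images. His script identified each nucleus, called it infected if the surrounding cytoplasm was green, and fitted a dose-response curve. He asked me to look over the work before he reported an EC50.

Scoring nuclei by surrounding GFP is standard, but it assumes that infected cells stay green. Here fluorescence peaks at roughly 20 to 24 hours and fades rapidly as fused cells die, leaving some syncytia attached but dark. His script calls all their nuclei uninfected. Vehicle wells are probably affected most, so the EC50 could be too high. The size of that bias is not established, and he should overlay the channels to look for dark syncytia at each dose.

I recommended detecting syncytia directly from DAPI. He should retain large clumps during segmentation, combine closely packed nuclei and apply a minimum cluster size. The cutoffs must recover hand-labelled syncytia while flagging almost nothing in comparably dense uninfected wells.

He should then plot syncytia, GFP area and nuclear count against dose. For a single curve, he can use the fraction of nuclei in a green region or a syncytium, with none counted twice. Remdesivir should suppress both signs of infection and preserve the monolayer, while compound-only wells will expose toxicity or drug-induced clumping.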